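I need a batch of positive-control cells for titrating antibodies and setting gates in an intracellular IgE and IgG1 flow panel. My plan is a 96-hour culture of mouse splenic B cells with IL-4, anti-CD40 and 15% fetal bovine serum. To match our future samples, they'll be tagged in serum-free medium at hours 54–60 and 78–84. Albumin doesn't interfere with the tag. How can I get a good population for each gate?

Add 2% B-27 during both tagging steps. Without a supplement, these cells miss the glucocorticoid activity of serum and fewer switch to IgE. IgG1 stays about normal, so the batch could look successful while giving you fewer events for your IgE titration and gate.

B-27 contains corticosterone and fully restores IgE switching. A protein-sensitive tag would call for 100 ng/mL corticosterone or dexamethasone instead. Keep IL-4 and anti-CD40 in the tagging medium, wash back into serum each time, and prepare your future samples with the same B-27 recipe.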